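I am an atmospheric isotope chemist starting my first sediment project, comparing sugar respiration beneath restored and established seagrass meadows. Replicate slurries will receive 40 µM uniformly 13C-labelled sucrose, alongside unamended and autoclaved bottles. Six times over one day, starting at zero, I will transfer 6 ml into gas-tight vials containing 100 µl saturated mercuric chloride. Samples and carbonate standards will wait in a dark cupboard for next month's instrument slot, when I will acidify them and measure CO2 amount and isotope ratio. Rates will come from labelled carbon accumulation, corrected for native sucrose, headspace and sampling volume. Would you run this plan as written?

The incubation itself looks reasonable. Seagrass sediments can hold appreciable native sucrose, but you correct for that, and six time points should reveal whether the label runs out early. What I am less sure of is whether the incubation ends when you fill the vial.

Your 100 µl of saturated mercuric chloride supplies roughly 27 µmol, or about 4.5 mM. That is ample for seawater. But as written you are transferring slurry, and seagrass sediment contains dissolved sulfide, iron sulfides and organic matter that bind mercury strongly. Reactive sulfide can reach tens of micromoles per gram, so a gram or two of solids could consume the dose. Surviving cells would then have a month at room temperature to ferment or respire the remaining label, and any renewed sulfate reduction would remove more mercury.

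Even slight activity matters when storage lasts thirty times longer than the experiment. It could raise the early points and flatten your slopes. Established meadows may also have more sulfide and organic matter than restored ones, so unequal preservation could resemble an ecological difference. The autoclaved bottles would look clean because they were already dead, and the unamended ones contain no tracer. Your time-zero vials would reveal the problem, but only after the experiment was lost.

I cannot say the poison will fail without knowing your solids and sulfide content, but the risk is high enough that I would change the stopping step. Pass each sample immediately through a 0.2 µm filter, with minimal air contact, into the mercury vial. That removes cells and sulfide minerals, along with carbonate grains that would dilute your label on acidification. But would I know that this had worked? Any cells that slipped through and survived the mercury would still have a month to turn leftover sucrose into labelled CO2, so I need a record that cannot change in the cupboard.

The sucrose itself provides one, because labelled carbon can appear as CO2 only after leaving that pool. With twelve labelled carbons per molecule, a fall from 40 to 35 µM permits at most 60 µM excess 13C, and time zero permits almost none.

So I would not run the plan as written. Alongside each filtered, poisoned vial, including time zero, immediately freeze about 2 ml of unpoisoned filtrate at −20 °C or colder, and later measure its remaining labelled sucrose. Exclude and report any vial whose excess 13C exceeds twelve times the labelled sucrose lost by more than measurement error. Shortfalls are normal, since carbon also enters biomass and fermentation products, so small failures could still pass. Fit each meadow's rates from the vials that remain.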